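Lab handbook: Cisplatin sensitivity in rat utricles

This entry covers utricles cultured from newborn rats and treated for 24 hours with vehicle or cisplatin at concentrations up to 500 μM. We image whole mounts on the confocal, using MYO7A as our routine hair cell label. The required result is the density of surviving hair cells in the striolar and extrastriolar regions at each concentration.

1. Culture duplicates and give one set an additional drug-free day. In newborn mouse cochlea, high-dose cisplatin can nearly erase MYO7A from intact cells, probably by suppressing translation, and washout restores it. Whether rat utricles behave likewise needs checking.
2. Add phalloidin, DAPI, and anti-cleaved caspase-3 to the stain, because MYO7A alone cannot distinguish faded cells from absent ones.
3. Image the full epithelial depth at constant settings. Side views keep supporting cell death from being attributed to hair cells.
4. **Count every bundle or cuticular plate with an intact hair cell nucleus beneath it, even without visible MYO7A.** This step matters most, because requiring the marker could turn survivors into apparent losses.
5. List empty sites as missing and caspase-positive or fragmented cells as dying, since some dim cells really do die.
6. Report density per unit area by region, with brightness separately, so that neither distorts the other.
7. Compare structural and MYO7A counts. Agreement in vehicle, plus a treatment shortfall that closes after washout at stable structural density, indicates reversible marker loss.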